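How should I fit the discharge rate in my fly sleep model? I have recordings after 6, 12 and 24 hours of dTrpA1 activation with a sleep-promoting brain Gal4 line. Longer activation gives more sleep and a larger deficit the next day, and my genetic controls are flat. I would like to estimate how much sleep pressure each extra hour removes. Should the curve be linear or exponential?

Fit neither yet. Your driver may also activate ventral nerve cord neurons that cause the deficit independently, and longer heating would stimulate those longer too.

Repeat with and without tsh-Gal80, verifying with GFP that cord expression disappears and your target remains. Subtract baseline and control changes, then test Gal80's effect on induction and recovery separately. If induction stays comparable but the deficit vanishes, your parameter would not measure discharged pressure. If both persist, homeostasis remains an assumption you can model. Evidence for such splits is slim, so check your line.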